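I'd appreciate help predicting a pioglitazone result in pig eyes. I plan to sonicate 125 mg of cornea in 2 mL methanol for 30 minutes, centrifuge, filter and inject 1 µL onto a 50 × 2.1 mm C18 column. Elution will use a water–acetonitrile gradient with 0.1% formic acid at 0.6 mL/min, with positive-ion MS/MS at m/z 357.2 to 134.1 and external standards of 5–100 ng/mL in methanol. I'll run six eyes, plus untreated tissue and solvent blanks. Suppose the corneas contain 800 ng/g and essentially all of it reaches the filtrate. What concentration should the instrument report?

The instrument should report about 50 ng/mL.

A 125 mg piece of cornea at 800 ng/g contains 100 ng of pioglitazone, and 100 ng in 2 mL gives 50 ng/mL. The tissue contributes roughly 0.1 mL of water, which would bring that to about 48 ng/mL. Either figure sits near the middle of your 5–100 ng/mL calibration range, so no dilution is needed. Each injection puts about 50 pg on the column, which is ample for a readily protonated compound measured at this transition.

Since your standards are in pure methanol, it is reasonable to ask whether corneal components will change the drug's ionization. To shift the result substantially, enough material would have to reach the source at the same moment as the drug. Your conditions work against that. The tissue is diluted about sixteenfold, the extract is never concentrated, and 1 µL represents only about 60 µg of cornea. Most of that is water and collagen, and the collagen stays in the pellet. Of the small amount that dissolves, salts and polar metabolites elute near the solvent front, while most phospholipids, which are fairly sparse in cornea, elute well after pioglitazone on a C18 gradient. As a rough estimate, any remaining effect should be within 10–15%, comparable to ordinary assay variation and too small to alter the prediction.

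To convert back to tissue content, multiply the reading in ng/mL by 16 mL/g, adjusting for each sample's actual weight. The untreated tissue and solvent blanks should show no meaningful peak, and your six corneal extracts should cluster around 50 ng/mL, corresponding to 800 ng/g.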